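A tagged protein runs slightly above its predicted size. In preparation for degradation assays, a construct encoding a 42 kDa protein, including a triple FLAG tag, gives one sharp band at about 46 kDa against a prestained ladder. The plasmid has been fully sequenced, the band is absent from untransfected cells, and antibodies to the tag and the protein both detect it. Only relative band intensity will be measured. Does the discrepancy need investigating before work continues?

No, you can carry on. An apparent shift of 4 kDa is well within normal variation for SDS-PAGE. The triple FLAG tag is highly acidic and often slows migration more than its mass predicts, and prestained ladders give only approximate sizes that vary with the gel and buffer.

The sequence, the untransfected control and detection by both antibodies already establish the band's identity. Note that it runs at about 46 kDa and keep using the same gel system.

For the degradation assays, your time is better spent running a twofold lysate dilution series to confirm that the signal is linear down to the lowest level you expect. Avoid saturated exposures and normalize to a total protein stain, especially since actin would run very close to your band.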